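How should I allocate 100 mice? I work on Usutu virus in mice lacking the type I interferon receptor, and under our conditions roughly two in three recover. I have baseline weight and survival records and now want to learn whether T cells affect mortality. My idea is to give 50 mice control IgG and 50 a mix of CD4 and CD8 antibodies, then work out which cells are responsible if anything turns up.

Make it four simultaneous groups of 25: control IgG, anti-CD4 alone, anti-CD8 alone and the mix. Your plan assumes that the mix has the biggest effect. But half a T cell response can be more dangerous than none, so each antibody alone might raise mortality while the mix looks like control. That has limited support, and in other models the mix is the deadliest treatment. Four groups let you see which applies to you.

Use log-rank tests against control with a threshold of 0.0167, and test the mix against each single antibody with correction too. You will have about 80% power if survival drops to 20%. Detecting a drop to 40% takes around three times as many mice, so treat a null with wide confidence intervals as unresolved.

Request a few extra animals to verify that the target cells are gone from infected tissue and the other subset is preserved. Keep dosing through convalescence, record daily weights and assay survivors' tissues near day 21. T cells may matter for regaining weight or clearing virus even when mortality is unchanged.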